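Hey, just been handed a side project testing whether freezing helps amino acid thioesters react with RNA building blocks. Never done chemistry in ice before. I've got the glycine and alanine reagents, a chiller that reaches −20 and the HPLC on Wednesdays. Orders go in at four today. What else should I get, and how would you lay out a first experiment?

I'd start by comparing identical dilute mixtures frozen and unfrozen, using the alanine thioester and uridine. Freezing concentrates solutes into liquid pockets between ice crystals, so the benefit shows best when you start dilute.

Before four, order whatever you can't borrow of uridine, adenosine for a follow-up, MES, formic acid, HPLC acetonitrile, screw-cap microtubes and vials. Add 5′-AMP only as a comparison, since its phosphate can strongly suppress the reaction, probably by making the ribose diol less acidic. You'll also want a thermocouple, a micro pH electrode, glycol coolant and a C18 column that tolerates fully aqueous eluent. Avoid sodium phosphate buffer, which acidifies sharply on freezing.

1. Make an ice-cold mixture of 2 mM uridine, 20 mM freshly dissolved thioester and 50 mM MES, adjusting to pH 6.5 last. Prepare a control without thioester too.

2. Dispense 100 µL per tube, with separate tubes for every time point so nothing gets refrozen. Quench two immediately as time zero.

3. Compare room temperature, frozen at −7 °C and liquid at −7 °C. Small samples usually supercool there, which gives you a control separating freezing from cooling. Start the frozen set on dry ice, then move it to the bath and check that it stays frozen.

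4. Take duplicates at one, three and six days. Starting on a Thursday gives you about two dozen injections, including controls, for Wednesday.

5. Quench with cold formic acid as each sample thaws, using a spare tube to find the amount that gives pH 3. Store at −80 °C if possible, and keep the autosampler cold, because the esters hydrolyse easily.

6. Run a shallow gradient from 0 to 20% acetonitrile in 0.1% formic acid, detecting at 260 nm. Divide the combined 2′ and 3′ ester areas by the total for uridine species. Inject thioester alone to identify its peaks, and confirm the products by LC-MS when you can.

If ice wins, add glycine, adenosine and −20 °C next. The phosphate penalty may not hold under your conditions, so check by running AMP beside adenosine. If everything is blank, check the chemistry with uridine at room temperature with all concentrations tenfold higher.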